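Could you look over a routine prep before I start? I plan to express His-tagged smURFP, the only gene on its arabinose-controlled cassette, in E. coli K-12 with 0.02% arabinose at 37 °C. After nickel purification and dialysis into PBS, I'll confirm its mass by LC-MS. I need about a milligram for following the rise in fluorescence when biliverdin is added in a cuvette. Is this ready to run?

Yes would be premature without a glance at the induction, since you have picked a strong setting with no milder one beside it. Driving one step hard can spoil a product when a second step has to keep up. In cells that also make heme oxygenase, your dose leaves only about a fifth of smURFP chains loaded, whereas tenfold less fills most sites, including both in many dimers. Protein synthesis probably outruns the biliverdin supply.

That penalty requires that you depend on the cells to load the protein. Your construct has no oxygenase, and your experiment needs empty chains, so there is no loading step to outrun. Go ahead at 0.02%, purify as planned, and expect the apoprotein mass.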